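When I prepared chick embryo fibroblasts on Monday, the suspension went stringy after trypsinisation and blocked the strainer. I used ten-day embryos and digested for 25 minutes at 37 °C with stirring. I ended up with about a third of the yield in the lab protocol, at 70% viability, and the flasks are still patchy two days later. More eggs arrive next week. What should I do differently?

The stringiness was DNA from lysed cells, most likely because 25 minutes of continuous stirring in trypsin was too harsh. It traps live cells and blocks the strainer, which explains the low yield. Ten-day embryos are fine, so I'd switch to shorter digestions and add DNase.

- Remove heads and viscera, mince to 1 to 2 mm, and wash in PBS until the washes are clear.
- Digest for three rounds of 5 to 8 minutes at 37 °C, using about 5 ml of prewarmed 0.25% trypsin per embryo and swirling gently.
- After each round, let the pieces settle and decant the released cells into cold medium with 10% serum.
- Add DNase I at 20 to 50 µg/ml. It needs magnesium and calcium, so if your trypsin contains EDTA, treat the cells in fresh medium for ten minutes at room temperature.
- Filter through sterile gauze before a 100 µm strainer, then spin at 300 g for five minutes.
- Seed about 100,000 viable cells per cm² and change the medium next morning.

You should see around 90% viability and confluence within two days. If viability stays low, try a fresh trypsin lot at 0.05%, and candle the eggs to exclude dead embryos.

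Monday's cells may still be useful if you feed them today, or pool them into fewer flasks if they're under half confluent.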